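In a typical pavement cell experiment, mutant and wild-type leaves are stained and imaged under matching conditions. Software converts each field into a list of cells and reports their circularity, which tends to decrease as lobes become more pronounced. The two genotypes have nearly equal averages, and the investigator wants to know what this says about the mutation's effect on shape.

Suppose segmentation misses a fraction f of cells. With mean circularities D for detected cells and M for missed cells, the true mean is T = (1 − f)D + fM. The error is therefore D − T = f(D − M).

A mutant that loses more highly lobed cells has its circularity inflated toward wild type's. Sample size never enters this expression.

The output reveals neither f nor M, and neither can be assumed. So trace complete, focused cells along image diagonals, blind to genotype, and compare the detected ones with the missed ones. If their shapes differ, compare genotypes using the tracings.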